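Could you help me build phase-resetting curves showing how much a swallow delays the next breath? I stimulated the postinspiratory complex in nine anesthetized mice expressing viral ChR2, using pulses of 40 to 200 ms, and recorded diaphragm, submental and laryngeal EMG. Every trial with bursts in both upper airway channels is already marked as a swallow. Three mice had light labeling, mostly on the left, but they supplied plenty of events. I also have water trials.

Recheck those marks before fitting anything. Sparse, lopsided expression can activate both muscle groups without a coordinated swallow, and such events would contaminate your curves. Subtract submental from laryngeal peak time, then regress burst length on pulse length for each mouse and pattern. Keep events that share the water swallows' positive lag, outlast brief pulses and barely change in length. Put larynx-first events that stay within the pulse and grow with it into a separate atypical class, and report those mice separately. Evidence for this pattern is limited, so inspect all nine.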